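Macrophage-conditioned medium from the first 24 hours of polarisation gives subset-specific compaction of fibroblast gels, with M1 lowest, M2a intermediate and M2c highest. Medium from 24–48 hours, after the polarising agents are removed, shows no clear subset differences, although it still reduces compaction relative to plain medium. This holds for macrophages from at least one human monocytic line, with dermal fibroblasts in anchored collagen I gels and 10% serum. The usual approach of washing out before collecting can therefore lead you to call the subsets equivalent without testing their early secretions.

The likely explanation for losing the M1 difference is that washout discards an early burst of TNF-α, IL-1β and IL-18. These are largely missing from late medium, whereas IL-8, MCP-1 and TGF-β persist. This cannot explain the lost M2a–M2c difference, and washout also removes LPS plus IFN-γ, which alters compaction directly. Those agents alone do not reproduce early M1 medium, but their carryover confounds it as a test of secretion.

1. By default, keep both collections and match serum across groups, since serum itself increases compaction.
2. Include controls containing only each subset's polarising agents, pre-incubated without cells for 24 hours.
3. Compare 72-hour compaction in early, late, agents-only and plain media. If late medium separates your subsets, use it. If only early medium does, and agents alone do not reproduce its effect, test early secreted factors without the agents, as follows.
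4. One workable recipe is to measure three batches of early medium and rebuild each subset's factors at their mean concentrations. An example M1 cocktail contains, in ng/mL, TNF-α 10.052, IL-1β 0.842, IL-12 0.006, IL-8 13.637, IL-18 0.339, MCP-1 89.730 and TGF-β 9.999. In 2.5% serum, it gives less compaction than M2 cocktails, although an advantage over late medium at matched serum is unproven. These cocktails omit IL-6, vesicles, lipids and unmeasured proteins, and may not separate M2a from M2c.
5. Add the agents back to a portion of each cocktail: 100 ng/mL LPS and 20 ng/mL IFN-γ for M1, 20 ng/mL each of IL-4 and IL-13 for M2a, and 50 ng/mL IL-10 for M2c. This reportedly comes close to early medium. A match supports your cocktail only if agents alone match less well.

The few fibroblast genes whose expression differs between treatments also change with the collection. With primary macrophages, other fibroblasts or other readouts, including gene expression, compare both windows before choosing one. Do not call subsets equivalent from late medium alone.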